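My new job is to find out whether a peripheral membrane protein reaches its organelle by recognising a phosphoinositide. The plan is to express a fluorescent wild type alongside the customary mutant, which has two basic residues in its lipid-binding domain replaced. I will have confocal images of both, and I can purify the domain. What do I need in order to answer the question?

If the mutant goes diffuse, I will know only that recruitment needs an intact domain. The two residues could serve different functions, as they do in TKS5. There, R42A removes lipid-strip binding but leaves MT1-MMP association and most endosomal recruitment in cells overexpressing that partner. R93A leaves most strip binding but removes association and recruitment. Whether my domain behaves similarly is something I have to test.

Above all, then, I need both single mutants. I'll take them, the wild type and the double through lipid binding, imaging and co-immunoprecipitation with candidate partners, using both full-length protein and isolated domain for the last. I'm looking for a mutant that keeps one activity and loses another.

I'll measure intensity in segmented organelles at matched expression, since calling cells punctate or diffuse could hide a small drop. I also want acute lipid depletion against vehicle on the wild type. If a partner emerges, I'll disrupt it in cells lacking the endogenous copy.

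A mutant that binds lipid yet fails to localise will send me after a partner. I'll credit both inputs only if mutants, depletion and partner disruption agree. The single-mutant primers get ordered first.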